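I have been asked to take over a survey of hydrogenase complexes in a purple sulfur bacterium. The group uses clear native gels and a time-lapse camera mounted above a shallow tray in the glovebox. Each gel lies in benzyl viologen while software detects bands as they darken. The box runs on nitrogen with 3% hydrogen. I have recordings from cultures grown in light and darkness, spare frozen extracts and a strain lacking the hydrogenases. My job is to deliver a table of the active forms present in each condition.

My first thought is to let the software count the bands, but it can only find complexes that manage to reduce the dye. What are they being given to work with? At room temperature I multiply 0.8 mM by the hydrogen pressure in atmospheres, and 0.03 gives me just 24 µM. That is about a thirtieth of what pure hydrogen provides, for a molecule that is both the substrate and an aid to reactivating oxidized [NiFe] enzymes. Complexes will not necessarily fade in proportion. A major one could be absent from every frame, and neither the camera nor the different gel chemistry fixes that.

So the open tray has to be replaced by a transparent, gas-tight vessel. I will run duplicate cold, anoxic gels with equal loads, starting at 200–400 µg of crude protein per lane if the enzyme is scarce, and include the deletion strain. Inside the box I will seal one gel with anoxic buffer and 1 mM benzyl viologen. Then I will flush it with 100% H2 at the vented gassing station and keep it under that gas, imaging through the wall from a safe position until no new bands appear. My table will come from this gel.

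The duplicate can go in the old tray, with identical dye and timing, to mark which forms need high hydrogen. I need that comparison anyway, since the evidence for the effect is qualitative and comes from a single cyanobacterial enzyme.

Next I will cut out every active band missing from the deletion lane for mass spectrometry. I will list apparent masses first, remembering that they are rough on clear native gels, and treat compositions as provisional. If a band differs between light and darkness, I will check subunit distributions across sliced lanes before calling it disassembly. The table legend should say that these forms can be active, since their activity in cells would need testing at lower pressures.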